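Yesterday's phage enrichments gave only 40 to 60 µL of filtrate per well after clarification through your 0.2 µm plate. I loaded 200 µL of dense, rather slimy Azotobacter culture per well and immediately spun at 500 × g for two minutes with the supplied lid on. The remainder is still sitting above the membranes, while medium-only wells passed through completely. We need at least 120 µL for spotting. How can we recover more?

The membranes have most likely clogged with cells and Azotobacter slime, since medium alone passed through. Pellet the cells first, then filter only the supernatant.

To rescue yesterday's samples, refrigerate the filtrate you have and transfer the retained liquid to a V-bottom plate. Add about 100 µL of SM buffer to thin it, then spin at 2,000 to 3,000 × g for 15 to 20 minutes, within the plate and rotor ratings. Move the supernatant to unused filter wells, avoiding the loose slime, and spin at about 1,000 × g for five to ten minutes if the filter plate's rating allows. Pooling both filtrates should give you over 120 µL. Spinning the clogged wells harder tends just to compact the deposit.

Try a few wells first. If the cleared liquid still filters slowly, dissolved polysaccharide is probably responsible, so dilute it another twofold to fourfold or prefilter at 0.45 µm. That dilution rarely matters after enrichment. For stubborn samples, spot the twice-centrifuged supernatant directly, accepting that a few colonies may grow.

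Next time, start with 300 to 400 µL in a deep-well plate so you can leave the pellet undisturbed, and harvest earlier or reduce the sugar to limit slime.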